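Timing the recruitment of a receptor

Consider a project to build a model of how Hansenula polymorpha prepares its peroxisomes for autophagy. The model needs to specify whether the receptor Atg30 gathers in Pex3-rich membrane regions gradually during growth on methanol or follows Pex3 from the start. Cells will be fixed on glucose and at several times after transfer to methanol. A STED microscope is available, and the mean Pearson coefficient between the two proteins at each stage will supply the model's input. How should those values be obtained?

The model needs changes in distribution to be kept apart from changes in amount. Atg30 is scarcest on glucose and more abundant on methanol, yet its STED signal remains faint and sparse, even with the HaloTag that outlines Pex3 clearly. Its general location is visible, but an intensity profile demands more signal. Because independent noise shrinks r, rising abundance could enter the model as recruitment to Pex3-rich regions.

A workable design treats the channels differently. Image Pex3-Halo by STED with silicon rhodamine, and simultaneously record Atg30-GFP in confocal mode. Fit a circle to each Pex3 ring and sample both channels along it, doubling the band width for GFP to accommodate its lower resolution. Smooth with a moving average and calculate r for each organelle.

The result describes co-distribution at confocal resolution only. On glucose, Atg30-GFP is sometimes barely detectable and the organelles are too small for confocal imaging to resolve, so an r near zero cannot establish an independent starting state. Base the model on the resolved methanol stages, entering each coefficient together with its Atg30 intensity.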